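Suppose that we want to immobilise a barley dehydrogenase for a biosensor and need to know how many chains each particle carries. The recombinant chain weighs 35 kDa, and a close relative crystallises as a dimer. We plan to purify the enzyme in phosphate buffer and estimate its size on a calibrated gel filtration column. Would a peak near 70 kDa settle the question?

Elution depends on size, shape and interactions with the resin, and coexisting species can merge into one peak. Different assemblies can therefore give the same reading, and matching a crystal does not exclude the alternatives. E. coli DE3 FabG shows this: unreduced, it elutes like its crystal tetramer while being mostly a disulfide-dependent hexamer. Whether your barley enzyme misleads likewise is an open question, so start with the same checks.

Since cysteines can link chains, look for them in your exact sequence and run 10 µg on SDS-PAGE with and without β-mercaptoethanol. If a higher band disappears, measure masses with and without DTT. A clean gel does not validate the column, which can also misread unlinked proteins.

Since chain count is n = M/35, with M in kDa, obtain M for each species. Use mass photometry near 100 nM, which would miss your monomer, and native mass spectrometry over 0.15–40 µM. Repeat at one minute, 30 minutes and overnight after dilution to expose shifts. Design the sensor around those masses, preferring them wherever the column differs.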